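Dear student,

Tiny metal wells called zero-mode waveguides are used to time single binding events. A dye on a protein lights up when it meets an anchored partner. Protein stuck to the well also glows, however, so a simple threshold overestimates binding, however many traces are collected.

Beads carrying specially folded DNA are meant to pick lead out of water. In dilute buffer they retain it nicely, but so do beads carrying unrelated DNA, because the backbone and support bind metals too. In both methods, something installed merely to hold the experiment produces a convincing imitation of the desired effect. Now consider your plan.

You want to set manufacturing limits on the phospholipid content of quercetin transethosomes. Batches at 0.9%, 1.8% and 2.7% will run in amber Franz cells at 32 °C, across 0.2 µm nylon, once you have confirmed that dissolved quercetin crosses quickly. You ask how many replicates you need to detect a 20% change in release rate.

Everything you measure must first travel through a porous solid. Its many weak contacts can add up to a strong hold, and replication cannot average that away. Your nylon corresponds to the well wall and the beads, and the effect it imitates is sustained release. It can slow the richest transethosomes about threefold, probably through vesicle association, while solution and lean vesicles cross at ordinary rates. You could set very precise limits around a trend that runs the wrong way.

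There is no established correction or blocking wash here, so spend your first replicates on choosing the membrane. Run all three batches and matched drug solution on presoaked nylon and PTFE of equal pore size, with about six cells each for eight hours. Compare rates and lags, then sonicate each cut-up membrane in ethanol for 15 minutes and assay the drug. Reject a material that combines slower release, longer lag and greater retention, however well it separates solution from vesicles. Calculate your replicate number from the scatter on the one you keep.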